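A weak bacterial extract might suggest that the cells needed more sonication. But ultrasound well above the optimum reduces an extract's ability to make protein, possibly by releasing interfering debris. An extra incubation and spin recover some of the activity.

Ketone labelling in natural organic matter also has a peak. A large surplus of labelling reagents gives less product than a moderate dose, for reasons unknown, whereas a longer reaction gives more. Neither process rewards maximum input.

**Worked case**

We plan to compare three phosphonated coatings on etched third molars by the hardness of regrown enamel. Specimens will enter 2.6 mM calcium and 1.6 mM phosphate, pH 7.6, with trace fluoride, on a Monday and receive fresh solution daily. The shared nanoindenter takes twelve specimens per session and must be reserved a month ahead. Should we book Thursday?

The timetable depends on an untested choice to make the product quickly. Forcing formation can sacrifice quality, so the earliest finished sample may be uninformative. Supersaturation here stands for ultrasound energy or reagent dose, and ordered enamel for the useful yield. Thursday's measurements could make three good coatings look ineffective. No corrective step like the extract's is established for enamel, so we should borrow the chemist's patience.

Highly supersaturated buffer can deposit disordered mineral with or without a template, even when trace fluoride is present, probably because it precipitates spontaneously. Schedule about six days in artificial saliva, with daily changes, before ruling out any coating. Book the following week, and include sound, etched and uncoated incubated specimens. Confirm alignment in cross-section, then calculate hardness recovery as (treated − etched)/(sound − etched).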